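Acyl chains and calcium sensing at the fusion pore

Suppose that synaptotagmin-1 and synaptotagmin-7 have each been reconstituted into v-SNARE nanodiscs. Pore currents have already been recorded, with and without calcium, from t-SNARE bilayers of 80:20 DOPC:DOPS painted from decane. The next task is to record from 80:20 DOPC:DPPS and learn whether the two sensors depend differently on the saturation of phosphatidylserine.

Painting requires dissolved lipid, and DPPS is poorly soluble in decane. DOPS is no substitute, since its chains pack differently. Both compositions must therefore be deposited from water, with decane supplied afterward.

1. Suspend 18.9 mg DOPC and 4.5 mg DPPS (4.9 mg DOPS for controls) in 1 mL of water.
2. Combine 5 µL with 1 µL of t-SNARE liposomes (about 400 µM lipid, 400 nM protein).
3. Cover the aperture with the droplet and vacuum-dry horizontally for 60 minutes.
4. Mount immediately. Add 25 mM HEPES, 10 mM KCl, pH 7.4, inside, and press the cup's top to expel the lipid plug.
5. Add 25 mM HEPES, 100 mM KCl to the cis side, and brush plain decane across the opening.
6. Once the bilayer forms, replace the cis buffer. Verify thinning by capacitance and a quiet baseline before adding nanodiscs.

A seal does not establish composition, which is only inferred from function. At 0.5 mM free calcium, expect synaptotagmin-1 to stabilize pores in DOPS but not DPPS, while synaptotagmin-7 should still lengthen openings in DPPS roughly tenfold.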